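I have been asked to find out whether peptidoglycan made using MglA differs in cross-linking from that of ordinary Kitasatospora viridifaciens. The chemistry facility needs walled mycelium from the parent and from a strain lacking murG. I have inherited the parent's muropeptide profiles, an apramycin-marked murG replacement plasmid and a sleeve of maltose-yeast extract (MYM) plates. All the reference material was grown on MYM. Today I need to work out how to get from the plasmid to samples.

Everything downstream depends on obtaining a true deletion, and I should not choose my selection plates just to match the reference samples. This mutant can fail to appear on MYM although it grows and sporulates there afterwards. I could end up cancelling the analysis in the belief that MglA cannot replace MurG. I will recover it on high-sucrose L-phase medium (LPMA) instead.

First I will autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, then supplement with 25 mM magnesium chloride and 5% horse serum.

I will conjugate on this at 30°C and overlay about 20 hours later with 50 µg/mL apramycin and nalidixic acid. Should mating be weak, I can do it on standard agar and shift the cells for selection. These conditions are only starting points. My MYM plates can serve for a parallel selection, with a dispensable gene deletion to check delivery. I expect to wait a week and will discard nothing before two.

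The crucial thing is to keep every restreak and the screen for resistant, backbone-sensitive colonies on LPMA, because cells still have murG until the second crossover. Then I need sensitive PCR for any surviving copy. With several chromosomes per cell, leftover murG could give me an ordinary wall under a mutant label.

Confirmed clones go straight to MYM, as lingering on sucrose could select cells that proliferate without walls. After about seven days I will check hyphae against the parent and harvest. I will also test low-dose penicillin and ampicillin against a tetracycline control, since healthy-looking colonies may be more sensitive to wall drugs.

Support for this route is only qualitative, and suppressors have not been ruled out. I will submit several independent mutants and trust only differences that they share.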